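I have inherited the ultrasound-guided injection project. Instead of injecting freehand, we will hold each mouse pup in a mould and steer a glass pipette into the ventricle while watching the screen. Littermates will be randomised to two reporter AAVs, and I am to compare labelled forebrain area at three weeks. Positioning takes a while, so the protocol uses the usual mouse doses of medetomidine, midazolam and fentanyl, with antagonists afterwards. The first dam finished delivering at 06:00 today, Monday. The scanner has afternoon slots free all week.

My instinct is to take today's slot for better spread. But ultrasound only changes how I aim, and the pups still get a drug combination that I should expect to kill them before about 48 hours of age. Tuesday afternoon feels like a compromise, yet at roughly 32 hours it offers no protection. Wednesday at 14:00 makes them 56 hours old, comfortably inside the 48-72 hour window, so I will book that.

I could easily fool myself at the scanner. Underage pups come round within minutes and then die 12-24 hours later, so I will not write "recovered" until Thursday afternoon.

Beforehand, I need to confirm that the litter is thriving and ask the vet about doses and analgesia that naloxone will not remove. Imaging and injection must fit within 30 minutes of induction so that I can reverse on time. Afterwards I need warming and repeated checks of breathing, colour and milk spots, right through the night.

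The cutoff is only roughly known, so I will start with a few pups and leave littermates untreated for comparison. If the sections show poor coverage, I will change titre or injection sites.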